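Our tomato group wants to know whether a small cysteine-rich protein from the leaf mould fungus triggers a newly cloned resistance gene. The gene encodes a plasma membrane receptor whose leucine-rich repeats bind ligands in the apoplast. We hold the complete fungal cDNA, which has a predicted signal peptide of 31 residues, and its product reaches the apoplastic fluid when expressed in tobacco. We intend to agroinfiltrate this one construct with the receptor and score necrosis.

Recognition produces necrosis only when an intact ligand reaches the compartment where its receptor can sense it. Construct design follows from that requirement.

For an intracellular receptor, one normally deletes the signal peptide to keep the ligand inside. The experimenter must then choose a boundary, and a distant prediction may take away essential residues. Leaving the peptide on can fail as well. Those two risks are the reason for comparing a full-length protein with staggered truncations.

This receptor, however, senses the apoplast. The ligand must be secreted, so its signal peptide stays, and the plant's own peptidase makes the cut. The predicted length of 31 never enters the primer design, and an error in it cannot remove anything. Deletions would merely jeopardise a delivery route that already works.

Go ahead with the complete cDNA. Infiltrate it with and without the receptor, and include the receptor alone and a known matching pair. Repeat on independent plants, and take necrosis that consistently needs both partners as evidence of recognition.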